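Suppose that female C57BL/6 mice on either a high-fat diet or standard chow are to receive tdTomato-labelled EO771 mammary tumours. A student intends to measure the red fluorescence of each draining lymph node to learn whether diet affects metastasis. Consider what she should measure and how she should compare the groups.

**Would equal fluorescence mean equal metastasis?**

No. Follicular dendritic cell networks accumulate tdTomato to a similar degree whether spread is extensive or slight, which can obscure a dietary effect.

**Would keeping only CD45-negative signal solve this?**

No, because these stromal cells also lack CD45.

**What should she do?**

The recommended method, as yet uncompared with fluorescence totals or cytometry, uses sections. She should take nodes at matched primary tumour sizes, locate the networks with CD21/35 and IgD, and omit network and macrophage signal. She should then count whole, reporter-filled, CD21/35-negative cells with DAPI-stained nuclei.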